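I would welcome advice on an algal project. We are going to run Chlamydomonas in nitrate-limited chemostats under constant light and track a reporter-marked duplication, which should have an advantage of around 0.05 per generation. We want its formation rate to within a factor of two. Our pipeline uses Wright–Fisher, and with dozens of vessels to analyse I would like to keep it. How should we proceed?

Test the pipeline on simulated chemostats first. At s = 0.1 it overshoots their formation rates three- to fivefold, whereas at 0.001 it does about as well as a chemostat model. Your intermediate case could go either way. Whichever feature of continuous culture is responsible, the same test applies, and recovery from Wright–Fisher's own simulations is no substitute.

Represent wild type, duplication carriers and other beneficial mutants. Use Poisson mutations, divisions at g = rS/(S + k) and washouts at dilution rate D, in short steps. Update nitrate by dS/dt = D(S₀ − S) − Σxg/Y, where x is density. Take maximum growth r, half-saturation k, feed S₀, yield Y and the inoculum from your setup, multiplying r by 1 + s/ln 2 for carriers.

Generate about five trajectories with known, realistic parameters, fit them, and note estimated-to-true rate ratios and interval coverage. Keep your pipeline if it covers the truth and stays within twofold. Otherwise, fit the chemostat simulator itself by simulation-based inference.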